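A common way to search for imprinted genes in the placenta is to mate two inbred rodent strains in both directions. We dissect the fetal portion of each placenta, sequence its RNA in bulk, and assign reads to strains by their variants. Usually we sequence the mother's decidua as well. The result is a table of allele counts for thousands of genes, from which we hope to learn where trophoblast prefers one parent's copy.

Any maternal cell in that tissue supplies maternal alleles in both crosses, so replication cannot separate contamination from imprinting. If such cells provide a fraction f of a biallelic gene's transcripts, its maternal share is (1 + f)/2. When they provide half, you see 75%.

The natural remedy is to correct against decidua. But the cells left on your sample come from the thin zone of contact with trophoblast, and their characteristic transcripts can be inconspicuous in decidua as a whole. You can restore 50:50 across the genome while barely correcting those genes. Remember this above everything else today.

The calculations therefore give us only a shortlist. First, define each autosomal gene's bias as strain A's share when inherited maternally minus its share when inherited paternally. We leave out the X because rodent trophoblast normally uses the maternal one. Second, divide expression in genotype-matched maternal tissue by expression in the fetal sample to get r. Fit bias = c × r among genes expected to be biallelic, and deduct c × r from every score. Third, demand a significant, reproducible absolute bias of 0.4 or more, removing genes whose r exceeds 3 and novel ones enriched in blood. Challenge novel maternal calls again with the highest contamination estimate and a threshold around 0.7.

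Fourth, set the survivors beside validated imprinted genes. A heavy maternal excess with little nearby parent-specific methylation suggests leftover contamination, although methylation-independent imprinting exists.

Fifth, look at where each transcript lies, using spatial single-cell data or in situ hybridization. Maternal expression at the contact zone makes the bulk ratio unreadable, even alongside trophoblast expression. Sixth, test fetal bias itself through trophoblast culture, allele counts from verified fetal cells, or embryo transfer into genetically distinguishable females.

Without that last step, withhold a maternal candidate from imprinting analyses. State that the tissue is maternally biased and that interface cells and imprinting both remain possible explanations.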